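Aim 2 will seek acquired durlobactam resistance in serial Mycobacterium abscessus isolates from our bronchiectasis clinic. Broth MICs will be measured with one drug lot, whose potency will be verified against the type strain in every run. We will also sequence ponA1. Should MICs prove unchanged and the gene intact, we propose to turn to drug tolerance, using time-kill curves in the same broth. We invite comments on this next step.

Review: Degraded drug is the obvious objection, and your potency control meets it.

However, the fallback keeps the growth conditions of the first experiment. When a phenotype depends on culture format, a second assay in that format may miss it too, and the two negatives will look like independent confirmation.

You could thus abandon resistance while it sits in your freezer. For reasons not understood, PonA1 loss raises the durlobactam MIC over sixteenfold on agar and no more than twofold in broth. An intact gene won't reassure me, because other resistant laboratory mutants rise four- to eightfold on agar and merely double in broth.

Please put agar dilution ahead of the tolerance work, or better, make it the primary assay. Specify 7H10, twofold steps from 1 to at least 128 mg/L, and a five-day reading, with baseline, later and reference isolates together. Define reduced susceptibility as an independently repeated rise of at least fourfold on agar.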